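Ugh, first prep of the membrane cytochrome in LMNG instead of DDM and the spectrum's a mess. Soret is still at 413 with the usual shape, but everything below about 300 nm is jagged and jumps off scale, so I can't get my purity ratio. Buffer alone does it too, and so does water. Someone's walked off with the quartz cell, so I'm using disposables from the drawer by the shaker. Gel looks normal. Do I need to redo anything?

No, the prep doesn't need redoing. The disposable cuvettes are almost certainly the problem: ordinary polystyrene and acrylic absorb strongly below about 300 nm, so hardly any light reaches the detector and blanking can't rescue it. Water doing the same thing clears both the LMNG and your protein, and the normal Soret and gel are reassuring.

Just repeat the scan in a borrowed quartz cell or a UV-transparent disposable, blanked against your LMNG buffer. A NanoDrop in UV-Vis mode also works if the sample is concentrated enough. Take both A413 and A280 from the new scan for your ratio. If water is still jagged in quartz, check that the deuterium lamp is on and warmed up.

Meanwhile, today's Soret reading is fine for estimating concentration, so save a small aliquot for the ratio and carry on.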